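When success takes several steps, evidence of the first will flatter you. Consider ageing mutant flies that can barely fly. Stain the nerves on their flight muscles, and the branches often look as long as ever. Their synapses are deteriorating, but a membrane stain cannot tell you that.

Or give young malaria parasites a pulse of dihydroartemisinin. More may display an early sexual marker, yet no extra sexual forms develop, possibly because the drug activates only a few of the genes. Both readouts stop short of the outcome we care about. Now try a planning problem.

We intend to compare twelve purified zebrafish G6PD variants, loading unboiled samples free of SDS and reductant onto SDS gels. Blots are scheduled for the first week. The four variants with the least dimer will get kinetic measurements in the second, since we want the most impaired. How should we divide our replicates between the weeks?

Notice that an intermediate step decides who gets tested, so anything that fails later escapes. Dimerisation is our branch length, our early marker, and this schedule could discard the very variants we want.

With human G6PD, the signal can even run backwards. Healthy enzyme ends up about 70% monomer, while severe variants that bind structural NADP+ badly can survive as a slower, probably deformed dimer. Laboratories disagree about this, and fish enzyme needs its own validation.

So move activity assays into week one, covering wild type and variants from both extremes. Run three independent gels, and divide each dimer band separately by its lane's monomer-plus-dimer total. If excess slow dimer accompanies poor activity, use that excess to choose your four.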